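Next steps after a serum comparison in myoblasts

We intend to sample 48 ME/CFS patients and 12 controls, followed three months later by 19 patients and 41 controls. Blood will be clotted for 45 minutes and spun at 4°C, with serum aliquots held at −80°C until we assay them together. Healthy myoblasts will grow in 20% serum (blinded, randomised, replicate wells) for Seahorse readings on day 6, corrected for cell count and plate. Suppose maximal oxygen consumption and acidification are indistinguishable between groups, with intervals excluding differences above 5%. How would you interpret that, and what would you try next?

I first want to pin down what these readings measure. Maximal oxygen consumption reflects the cells' capacity to oxidise fuel when uncoupled, while acidification reflects lactate export plus respiratory carbon dioxide. After six days, they report how serum has shaped the cells' metabolism. If patient serum contained nothing distinctively active, I would expect exactly this overlap.

Could storage hide a real difference? About 72% of patient samples come from the first collection, against 23% of controls, so the imbalance is real. But three extra months at −80°C should do little to most proteins, antibodies and metabolites in unthawed aliquots. Storage would have to erase most of the activity, or create an almost exactly opposing effect, and both seem unlikely. The second collection also contains 19 patients and 41 controls of similar storage age, so I can compare within collections and include collection in the model.

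Could the assay itself miss something? Seahorse measurements normally use serum-free medium, so an effect requiring the continued presence of serum could wash out. Maximal capacity can also stay normal while ATP-linked respiration changes. Those possibilities limit the scope of the conclusion, but six days in 20% serum is a reasonable test of a lasting change in capacity.

I would therefore read this as an informative negative: under these conditions, ME/CFS serum does not shift average maximal respiration or acidification in healthy myoblasts by more than about 5% relative to control serum. It doesn't exclude abnormalities in patients' own muscle or activity in a small subgroup. I would report it, after checking the collection-adjusted estimate and the basal and ATP-linked rates, without recollecting because of storage. Next, I would try paired sera taken before and during post-exertional malaise on differentiated, electrically stimulated myotubes, including an acute exposure and a known metabolic suppressor as a positive control.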